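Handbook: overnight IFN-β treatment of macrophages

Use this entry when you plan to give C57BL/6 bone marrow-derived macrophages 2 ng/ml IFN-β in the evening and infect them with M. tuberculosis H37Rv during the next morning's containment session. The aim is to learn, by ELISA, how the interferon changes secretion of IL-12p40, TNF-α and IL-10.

Predict and test pretreatment separately from addition at infection.

1. Dose separate wells 12, 8 and 0 h before infection, because timing reverses the effect. Either lead raises IL-12p40 and, less strongly, TNF-α. Simultaneous addition lowers both.
2. Give each schedule vehicle wells, match medium handling, and infect everything together, so that handling cannot explain a difference.
3. Measure all three cytokines 24 h after infection. IL-10 rises on every schedule, so it cannot predict the others.
4. Report each schedule against its own infected control, since pooling hides the reversal.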